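**Borrowed doses**

A dose that just suffices for a sensitive target can miss a less sensitive one. The inhibitor PR-957 reveals how much proteasome activity comes from the subunit β5i. One β5i-containing subtype needs extra inhibitor, so the minimal dose for the sensitive immunoproteasome leaves it partly working, and β5i's share is underestimated.

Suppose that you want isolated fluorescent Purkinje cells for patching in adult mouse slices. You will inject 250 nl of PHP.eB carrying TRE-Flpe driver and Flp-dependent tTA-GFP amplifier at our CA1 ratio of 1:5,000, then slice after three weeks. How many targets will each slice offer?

This dose also comes from the easier target. The driver corresponds to the inhibitor, CA1 to the immunoproteasome, and Purkinje cells to the reluctant subtype, probably because leaky Flpe starts their feedback loop less readily. Expect mostly empty slices despite successful infection. Purkinje cells need about 1:30, or 30–300 times more driver than hippocampus, and even then a slice may offer only a couple.

1. Hold the amplifier at 60% of the mixture, since activation drops nonlinearly with genomes per cell.
2. Include a constitutive red marker.
3. Pilot 1:10, 1:30 and 1:100, changing only the driver.
4. Choose the ratio giving separate cells just outside the injection centre.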